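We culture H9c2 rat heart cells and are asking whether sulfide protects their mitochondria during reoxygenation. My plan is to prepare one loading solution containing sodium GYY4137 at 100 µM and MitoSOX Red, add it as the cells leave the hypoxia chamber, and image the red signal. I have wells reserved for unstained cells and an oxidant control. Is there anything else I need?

You need a cell-free compatibility test before using that loading solution. On nematode agar, 100 µM GYY4137 can quench 10 µM MitoSOX, imitating a fall in superoxide. The evidence is sparse and may not carry over to your medium, but your present controls would miss the problem.

Prepare four mixtures in your loading medium: vehicle (A), donor (B), dye with vehicle (C), and dye with donor (D). Match your planned mixing order and incubation. Supply superoxide with xanthine and xanthine oxidase, because the unoxidized probe gives little light. Then compute (D − B) / (C − A). If it lies below one by more than the replicates vary, the reagents should not be used together.

The safer design is to treat first, wash three times, and load every well with the same donor-free dye solution for the shortest workable time. Pilot it, because washout shifts your measurement later and donor inside cells could still interfere. Add wells exposed only momentarily before washing to assess carryover. Also measure membrane potential, which governs dye uptake, and verify any protection with an independent redox sensor.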